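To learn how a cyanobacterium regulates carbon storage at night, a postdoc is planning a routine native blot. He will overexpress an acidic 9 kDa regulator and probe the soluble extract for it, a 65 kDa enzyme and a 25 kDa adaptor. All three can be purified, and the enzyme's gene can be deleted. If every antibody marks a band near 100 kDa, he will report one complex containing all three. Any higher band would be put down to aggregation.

Both conclusions assume that these proteins migrate according to their mass. The small human assembly factor SDHAF4 breaks that rule when purified and run on 10% native gels. Its roughly 100 kDa complex with SDHA and SDHAF2 appears near 150 kDa, and it forms a ladder of its own oligomers, with one rung near 100 kDa. Other labs place those complexes differently, and whether this regulator acts alike is an open question that he should check. If it does, he could discard the real complex and report a chance overlap.

First, he should purify each protein, assemble whichever pairs and trio will form, and verify their composition independently.

Second, he should run these beside the extract on a single gel, including each partner alone and the regulator at several dilutions. He should keep the samples cold to preserve transient complexes and blot complete lanes with every antibody. Commercial markers are no substitute for these lanes.

Third, if a verified complex runs away from its summed mass, he should begin by trying its observed position as the guide to the extract. A match is supporting evidence, since cellular complexes can include further proteins.

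Fourth, if the regulator alone produces a ladder, he should run it on a denaturing SDS gel and stain for total protein. One band indicates self-oligomers. If a rung coincides with the 100 kDa band, he should delete the enzyme while keeping regulator levels comparable. A persisting signal probably does not belong to the enzyme complex, whereas its disappearance supports binding.

Fifth, if there is neither a shift nor a ladder, he can use summed masses for these complexes on this gel, provided that no free partner overlaps them.

Whatever the gel shows, he should perform co-immunoprecipitation and report the complex only where the binding result agrees with its migration.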